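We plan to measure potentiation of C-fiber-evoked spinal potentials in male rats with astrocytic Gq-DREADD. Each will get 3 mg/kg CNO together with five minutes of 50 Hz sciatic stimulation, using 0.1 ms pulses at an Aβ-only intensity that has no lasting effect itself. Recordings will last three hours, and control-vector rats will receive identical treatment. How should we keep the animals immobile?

Most people would ask about off-target effects of CNO, which your control-vector group already addresses.

Immobilizing an animal takes away its normal workload, and contributions that emerge only under load can then vanish. Cells short of the export protein SEC23A, for example, look nearly normal until they have abundant cargo to ship. For spinal astrocytes, the relevant load seems to be touch and movement as activation begins. Without it nociceptive synapses weaken, and a rat dosed under anesthesia can wake with no hypersensitivity.

But that input has to be missing, and your sciatic train drives the very fibers that carry it. This pairing produces potentiation under isoflurane.

Go ahead with continuous isoflurane at a steady surgical depth and routine temperature support. Take a stable baseline, deliver drug and train together, and compare the groups' changes from baseline.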